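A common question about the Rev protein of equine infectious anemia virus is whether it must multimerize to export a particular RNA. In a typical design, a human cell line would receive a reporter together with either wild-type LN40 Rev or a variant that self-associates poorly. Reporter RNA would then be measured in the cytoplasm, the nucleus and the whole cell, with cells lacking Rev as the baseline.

The variant must still reach the nucleus. L95D (Wyoming numbering) mislocalizes in these cells and fails even on the short mat transcript, which tolerates poor multimerization, so it can falsely indicate dependence. Use E109K (LN40 numbering), which localizes normally, or partly restore L95D localization with a C-terminal SV40 nuclear localization signal, tagging wild type likewise. Both variants perform worse on longer RNAs, without a shared cutoff, so assay each transcript directly. Infer dependence when export falls below wild type by clearly more than it does for mat.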